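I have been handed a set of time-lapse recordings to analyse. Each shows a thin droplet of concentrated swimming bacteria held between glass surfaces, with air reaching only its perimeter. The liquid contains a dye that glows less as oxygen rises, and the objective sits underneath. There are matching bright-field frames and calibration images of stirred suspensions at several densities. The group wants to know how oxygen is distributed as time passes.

What else could darken this dye? If the middle suffocates, its bacteria will stop swimming and carpet the bottom glass, and I would mistake their shadow for oxygen. Stirred standards have no carpet, so I cannot trust them to correct it.

I will therefore trace any dense core from bright-field, afresh in each frame, and verify that its cells are motionless. That region gets the label "inferred anoxic". Only the swimming shell goes through the calibration, unless a frame has no core. As a check, my profile should approach zero where the two regions meet.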